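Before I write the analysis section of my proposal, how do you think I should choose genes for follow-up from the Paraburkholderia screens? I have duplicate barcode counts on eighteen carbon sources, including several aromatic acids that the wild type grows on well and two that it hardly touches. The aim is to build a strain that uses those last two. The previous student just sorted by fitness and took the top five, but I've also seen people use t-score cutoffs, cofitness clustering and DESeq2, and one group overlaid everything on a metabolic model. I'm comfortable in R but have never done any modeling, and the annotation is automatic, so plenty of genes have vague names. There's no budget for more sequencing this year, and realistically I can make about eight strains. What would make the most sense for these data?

I'd filter by fitness and t-score, then use cofitness and gene neighborhoods to choose candidates with a plausible mechanism. Taking the top five alone can spend all your strains on one operon or on noise.

Treat the two poor substrates separately. With little growth, negative scores say little, so look for enriched mutants, especially in repressors. Even a poor grower can score hugely when the rest of the pool is stalled, so the top deletion may not suffice. Use the good aromatics to identify the pathways those substrates would need to feed into.

- Calculate fitness against time zero with the FEBA R scripts, checking that duplicates agree. A few barcodes taking over can fail the standard quality checks while still being informative.
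- Start with absolute fitness above 1 and absolute t above 4, with the same direction in both replicates. Set aside genes that respond similarly on most carbon sources.
- Require several independent insertions to agree. One winning barcode suggests a secondary mutation, while enrichment in only one orientation suggests increased expression of a neighbor.
- Group hits by operon and cofitness, treating correlations as hints with only eighteen conditions. Resolve vague names with PaperBLAST, InterPro and Paraburkholderia orthologs in the Fitness Browser.
- Keep modestly enriched regulators as possible partners for the top hit, favoring those that score strongly on related aromatics and sit beside genes for a different part of the pathway.

I'd make up to six strains first, three per substrate: the top repressor deletion, its best-supported partner and the double. Build the double without waiting on the singles, since two repressors can each block a different step. It may add nothing, so compare all three with the wild type on the target and related aromatics, and keep a single if it does as well. Without a convincing partner, overexpress the implicated transporter or entry enzyme instead. Keep two for complementation or second attempts. Before building, plate the library on each target at about 2 and 5 mM, since the lower dose may reveal growth hidden by toxicity. Any colonies that regrow give you mutants to test without spending a construct.

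If nothing is enriched and no plausible entry pathway exists, propose importing one from a known degrader, because knockouts can't supply missing chemistry.

DESeq2 is a reasonable cross-check, but adds little with duplicates. I'd skip metabolic modeling, since automatic reconstructions handle unusual aromatic pathways poorly and omit regulation. It becomes more useful later, if you need to optimize yield.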